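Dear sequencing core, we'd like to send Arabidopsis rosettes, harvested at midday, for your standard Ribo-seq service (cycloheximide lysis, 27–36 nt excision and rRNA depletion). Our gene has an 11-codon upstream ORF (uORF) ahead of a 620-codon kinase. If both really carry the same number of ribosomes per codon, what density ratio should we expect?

Dear colleague, our service keeps a fixed band of fragment lengths, and equal occupancy gives equal counts only when that band captures both regions equally well.

It misses ribosomes with a vacant A-site, which protect about 21–25 nt even with cycloheximide. They can be enriched near start codons, with thinner evidence for stops and leaders. Your uORF consists of such positions, while the kinase is mostly interior. The ratio will therefore probably fall below one, suggesting a difference that isn't there.

We can't say how far below. It may be barely noticeable, since short footprints range from the usual small minority to about half, and labs' findings conflict. Please order a 20–38 nt excision instead. Check the short reads for three-nucleotide periodicity, then calculate the ratio with and without them to measure the bias in your rosettes.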